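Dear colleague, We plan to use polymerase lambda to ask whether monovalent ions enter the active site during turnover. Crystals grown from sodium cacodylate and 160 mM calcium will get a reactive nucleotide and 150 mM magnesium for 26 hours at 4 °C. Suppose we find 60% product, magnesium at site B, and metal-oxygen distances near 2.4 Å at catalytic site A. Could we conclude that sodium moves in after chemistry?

Your argument identifies a newcomer by elimination, taking for granted that the original occupant has gone. Yet the evidence for its departure comes from a different location and from an accumulated output. Neighbouring sites needn't exchange together, and a total built up over hours can't say what is present at the end.

In your crystals the original occupant is calcium, which gives the same 2.3-2.5 Å distances as sodium. After a day in cold, concentrated magnesium, lambda's site A can still be 70-80% calcium, even with B fully exchanged or over half the nucleotide incorporated. Nobody knows why, and the evidence is limited to one crystal form. Still, you could end up publishing a leftover from crystallization as a step in catalysis.

So that result wouldn't establish sodium. Test a calcium/magnesium mixture at A first, starting at 0.7 and 0.3, with the sum at most one and B-factors near those of the coordinating atoms. Refine B and the product fraction separately. Calcium has 18 electrons against sodium's 10, so a wrongly placed sodium should show positive difference density or an oddly low B-factor. Collect longer-wavelength anomalous data if you can, trusting an absent calcium peak only when sulfur or phosphorus peaks appear. Propose sodium only if the long distances come without excess scattering.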